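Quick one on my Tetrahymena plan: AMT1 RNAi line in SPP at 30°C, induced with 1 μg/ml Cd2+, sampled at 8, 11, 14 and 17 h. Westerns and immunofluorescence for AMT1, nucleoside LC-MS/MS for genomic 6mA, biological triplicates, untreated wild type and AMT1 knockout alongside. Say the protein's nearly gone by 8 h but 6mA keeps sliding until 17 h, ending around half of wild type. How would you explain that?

My first thought is that removing a methyltransferase doesn't remove the marks it has already made. AMT1 maintains 6mA at ApT sites after replication, so its loss should dilute the mark as new DNA is synthesized. But I want to check what else the treatment does.

Cadmium is toxic, and untreated wild type doesn't control for it. Could it lower 6mA by itself? The dose is about 9 μM, routine for MTT1 induction in SPP, where peptone, yeast extract and any EDTA bind much of the metal. To explain this result, it would have to halve an abundant, actively maintained mark at a dose cells grow in. That seems unlikely. Its more plausible side effect is slightly slower division, which would slow dilution. A cadmium-treated wild type would confirm this cheaply.

Could the medium or sample preparation distort the measurement? Digestion enzymes can carry bacterial 6mA, but that background is tiny beside Tetrahymena's several tenths of a percent of adenines. RNA from the cells or yeast extract contributes m6A, which is 16 Da heavier and measured separately. Neither should create a progressive twofold fall.

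Then I check the arithmetic. At roughly three hours per doubling, 8 to 17 h allows up to three doublings, so a complete stop in methylation could leave about an eighth of the 8 h level. Ending at half suggests continued methylation, slower growth, or both. That is reasonable, since a faint Western band can still represent useful enzyme, some 6mA is AMT1-independent, and depleted or crowded cultures divide more slowly.

So I'd read this as a real knockdown effect: the protein falls first, and 6mA follows through replication with incomplete maintenance. There is no need to invoke active demethylation. I'd count cells at each harvest and plot 6mA against doublings, using the knockout as the expected floor.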